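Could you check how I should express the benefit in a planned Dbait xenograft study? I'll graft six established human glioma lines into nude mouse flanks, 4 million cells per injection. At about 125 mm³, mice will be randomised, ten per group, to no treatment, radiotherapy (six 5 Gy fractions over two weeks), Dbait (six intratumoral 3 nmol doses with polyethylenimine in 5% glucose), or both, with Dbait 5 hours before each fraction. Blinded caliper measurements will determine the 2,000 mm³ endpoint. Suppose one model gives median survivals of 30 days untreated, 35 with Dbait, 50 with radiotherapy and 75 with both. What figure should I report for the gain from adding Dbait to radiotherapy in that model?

The question is what Dbait adds to radiotherapy, so my comparator is the radiotherapy arm at 50 days. Comparing 75 with the untreated 30 would credit Dbait with the radiation's effect too.

I first ask whether the material suits this measurement. Time to a volume endpoint needs reproducibly growing, measurable tumours, and intratumoral dosing needs accessible ones. Established lines in the flank provide both. Could long culture have created a sensitivity that patient-derived tumours lack? It can alter growth and repair, so the size of the benefit may not transfer. However, Dbait acts on DNA-PK signalling and break repair, which primary gliomas also rely on, so I have no particular reason to expect the effect to vanish. More importantly, both arms contain the same line, so its history cannot invalidate a figure reported for that model.

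I also wonder about the injections, since there is no polyethylenimine-only arm, and the carrier or needle could damage tumour tissue. But the entire injected formulation adds only 5 days on its own, against 25 days with radiation. Nonspecific damage would need to be about five times as effective in irradiated tumours to explain the gain. That seems unlikely, although I would name the treatment as Dbait with polyethylenimine. Simply adding the separate delays predicts 55 days, and multiplying the survival ratios predicts about 58. The supposed 75 exceeds both, which is consistent with radiosensitisation without formally proving synergy.

I would report that adding Dbait with polyethylenimine to radiotherapy extended median survival from 50 to 75 days, a gain of 25 days or 50% (ratio of medians 1.5), in this flank model. I would define survival as time to the 2,000 mm³ endpoint, state that it is counted from randomisation if so, and attach the confidence interval and log-rank comparison of those two arms from the individual animals' data.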